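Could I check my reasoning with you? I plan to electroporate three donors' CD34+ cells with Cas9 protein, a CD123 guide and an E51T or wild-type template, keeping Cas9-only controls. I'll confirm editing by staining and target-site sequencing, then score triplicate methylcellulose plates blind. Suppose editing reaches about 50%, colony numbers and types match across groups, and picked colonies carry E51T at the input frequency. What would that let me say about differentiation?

One concern is that Cas9 could cut similar sequences elsewhere, causing mutations or translocations. To mislead here, that damage would have to be common and almost exactly offset an effect of E51T. The wild-type template group shares the guide, and both groups match the Cas9-only controls, so this is implausible. Rare off-target events matter for clinical safety but would not change this comparison.

Another is that unedited cells could conceal a defect in edited ones. At 50% editing, however, a severe defect would noticeably reduce colony numbers and deplete E51T among picked colonies. Recovery at the input frequency shows directly that edited progenitors form colonies about as well as their neighbours.

Finally, methylcellulose usually supplies several cytokines with overlapping effects, so colonies can grow despite weakened IL-3 signalling through CD123. This limits claims about receptor function while leaving the differentiation result intact.

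The results would therefore support the conclusion that E51T-edited CD34+ cells retain myeloid and erythroid colony-forming ability in vitro, with no detectable change in efficiency or colony types across three donors. Normal IL-3 signalling, lymphoid potential and long-term engraftment are separate questions requiring their own assays.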